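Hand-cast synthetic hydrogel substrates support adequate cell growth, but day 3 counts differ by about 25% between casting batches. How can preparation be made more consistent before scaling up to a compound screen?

The best first step is to cast from one set of aliquoted stocks, in a fixed geometry, with a controlled cure. Variable curing and adhesive ligand presentation are the likeliest gel problems, but seeding alone can produce a 25% difference.

To separate these, seed gels from three batches with one cell suspension on the same day, alongside plastic controls, and count at six hours and day 3. If the batches now agree, cell handling was probably responsible. An early gap points to ligand or surface shape, while a later one suggests stiffness. Residues in the gel could cause either.

1. Standardise the stocks. Reserve enough of each polymer, peptide and serum lot for the whole screen, freeze single-use aliquots and prepare initiator fresh. Dispense viscous precursor with a positive displacement pipette.
2. Control the cure. Fix the temperature, pH and time from mixing to casting. For photocuring, measure irradiance across the whole casting area, and keep oxygen exposure consistent for radical chemistries.
3. Fix the geometry. Use spacers and a flat cover, since a meniscus redistributes cells.
4. Titrate the ligand. Choose a concentration on the attachment plateau, where small errors matter least.
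5. Wash and check every batch. Start with three buffer changes over 24 hours and a fixed storage time. Reasonable starting limits are swollen mass within 5% of target and modulus within 10 to 15%. If batches still differ, compare this wash with several days of dialysis, since unbound polymer or solvent may lower counts even with purified precursors. If that helps, adopt the time at which counts plateau, and recheck swelling and modulus.
6. Standardise the cells. Use one frozen bank at a fixed passage and confluence, and remix the suspension while dispensing. Resting plates for 20 to 30 minutes at room temperature reduces edge effects.

Before scaling up, run vehicle and positive control plates from three batches, aiming for a within-plate CV below 15% and a Z′ of around 0.5 or better. Normalise to each plate's own controls. If reference compound potencies agree across batches, a remaining baseline shift is acceptable. If they don't, move to automated dispensing or a single lot of precast plates.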